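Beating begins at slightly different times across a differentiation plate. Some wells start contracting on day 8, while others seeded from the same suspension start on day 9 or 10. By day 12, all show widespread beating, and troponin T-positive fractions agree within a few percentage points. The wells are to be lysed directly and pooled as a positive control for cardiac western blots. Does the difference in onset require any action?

No action is needed. Onset between days 8 and 10 is normal, even in wells seeded from one suspension, because small differences in local density and plate position shift the timing slightly. Widespread beating by day 12 and matching troponin T fractions show that the wells reached a comparable state, and pooling will average out what little difference remains. A positive control only needs to contain plenty of the target protein, so lyse and pool them as planned. Freeze the lysate in single-use aliquots at -80°C so that the same control lasts across many blots.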